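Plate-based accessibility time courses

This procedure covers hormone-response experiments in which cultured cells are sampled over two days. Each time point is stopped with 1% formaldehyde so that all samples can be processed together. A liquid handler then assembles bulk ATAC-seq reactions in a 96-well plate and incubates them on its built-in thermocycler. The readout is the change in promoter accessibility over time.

Standard scripts tagment at 37 °C, which sacrifices promoter signal in fixed samples. Although 55 °C reduces transcription start site (TSS) enrichment in native nuclei, it raises it by roughly 50% after fixation.

1. Pilot each new cell type at both temperatures, because the supporting evidence is limited. Compare TSS enrichment (peak aggregate TSS coverage over coverage 2 kb away), mitochondrial fraction and nuclear reads in shared peaks. Reads in peaks alone would miss the benefit.
2. Dispense 20,000 permeabilised nuclei per 20 µL Tn5 reaction, so that wells are comparable.
3. Unless the pilot disagrees, run 55 °C for 30 minutes without shaking. This favours promoters and possibly CTCF sites, at a small cost to enhancers.
4. Use that setting on every plate, since temperature shifts apparent motif accessibility and could mimic a hormone response.
5. Digest with SDS and proteinase K for 15 hours at 65 °C and 1,000 rpm to undo crosslinks, then purify.
6. Book about twice the nuclear depth required, because heat adds mitochondrial reads and they may take half the run.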